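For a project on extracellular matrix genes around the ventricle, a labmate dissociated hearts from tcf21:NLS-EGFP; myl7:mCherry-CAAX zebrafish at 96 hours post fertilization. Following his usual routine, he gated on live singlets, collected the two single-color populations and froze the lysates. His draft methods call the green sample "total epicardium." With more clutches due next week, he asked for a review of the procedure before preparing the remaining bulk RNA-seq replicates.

In hearts of this genotype and age, weak mCherry is a feature of some genuine ventricular epicardial cells. Collecting only single-color events sends them to waste, leaving a sample that probably contains too large a share of outflow tract. The regions differ in origin and genetic requirements, and their shared epicardial markers cannot expose the imbalance. His priority is to see where the double-positive cells live and retain them if they are epicardial.

First, he should establish gates with nonfluorescent hearts and hearts carrying each reporter alone, then display mCherry for the entire live, EGFP-positive singlet population.

Second, he should image intact 96-hour hearts confocally, with settings that reveal dim red. Individual optical sections will help distinguish epicardial signal from neighboring muscle. He should count single-positive and double-positive cells separately for ventricle and outflow tract.

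Third, once their identity is confirmed, the double-positives should join the epicardial sample or be collected alongside it. Cardiomyocytes remain mCherry-positive and EGFP-negative. The wider gate still admits outflow tract cells, so a ventricular preparation requires dissecting that region off beforehand.

Fourth, he can estimate the original distortion. If V and O are the ventricular and outflow tract counts, and f is the ventricular fraction rejected, the outflow tract share climbs from O/(O+V) to O/[O+(1−f)V], given equal recovery. Hypothetically, losing half the ventricular cells turns one quarter into two fifths.

Fifth, should he add mutants, he should match ventricular coverage where possible, confirm that they keep their phenotype and note each sample's double-positive fraction.

Finally, he should compare sorted and imaged double-positive fractions. Since true doublets can slip through, he should also verify high postnb, wt1a and aldh1a2 and low sarcomeric transcripts against the cardiomyocytes.

The frozen green sample should be described as tcf21-positive epicardium with probable outflow tract enrichment and partial ventricular representation. That composition is an inference from limited evidence, and neither the bias's magnitude nor the red signal's source is settled. Other lines or stages need their own imaging.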